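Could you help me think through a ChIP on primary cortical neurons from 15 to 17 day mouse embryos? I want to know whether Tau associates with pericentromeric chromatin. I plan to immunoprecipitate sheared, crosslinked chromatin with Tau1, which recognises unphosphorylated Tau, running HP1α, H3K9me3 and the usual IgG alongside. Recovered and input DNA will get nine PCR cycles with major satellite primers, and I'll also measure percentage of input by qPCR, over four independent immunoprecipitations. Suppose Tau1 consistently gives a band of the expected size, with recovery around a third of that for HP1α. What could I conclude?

Let's start with what the band tells us. Major satellite makes up several percent of the mouse genome, so nine cycles can reasonably give a product and should help keep us below saturation. The expected size supports the identity of the DNA, while the qPCR tells us how much came down.

Could such an abundant repeat simply ride along on any antibody or bead? Some will, so a band alone isn't enough. But percentage of input corrects for copy number, and IgG measures that carryover directly. To explain our result, background would have to reach about a third of the recovery for HP1α, which is concentrated on these repeats. If HP1α were, for illustration, twentyfold above IgG, Tau1 would be about sevenfold above it. Carryover becomes a serious explanation only if HP1α itself is just a few times background, and our controls would reveal that.

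We should also ask whether Tau1 could be pulling down another protein. It would need to cross-react with something on this chromatin strongly enough to supply most of the signal. That is possible, and Tau-null neurons would be the cleanest confirmation, but Tau1 has a well-defined epitope, these neurons express plenty of Tau, and Tau can bind DNA. Tau is the likelier source.

So, provided Tau1 sits clearly above IgG and both positive controls enrich well, we can conclude that a pool of Tau, unphosphorylated at the Tau1 epitope, associates with pericentromeric major satellite chromatin in these neurons. We shouldn't read the ratio as one Tau per three HP1α molecules, because antibodies and crosslinking differ in efficiency. The association could be direct or through other proteins, and to call it preferential we would also measure a non-satellite locus in the same samples.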